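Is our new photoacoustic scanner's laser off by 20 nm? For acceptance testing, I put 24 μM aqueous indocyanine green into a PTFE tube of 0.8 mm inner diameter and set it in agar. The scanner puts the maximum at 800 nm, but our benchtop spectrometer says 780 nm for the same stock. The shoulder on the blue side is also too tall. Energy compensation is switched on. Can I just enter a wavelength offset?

Hold off on the offset, because the scanner may be right. This dye collects on PTFE from water and appears to aggregate on the surface, which produces both of your symptoms. Your tube has about twelve times a 1 cm cuvette's wall area per volume.

To find out, make copper sulfate and nickel sulfate solutions with the same peak absorbance as your dye, and measure them on the benchtop. Image both with the dye and a water blank, using the same tubing and similar lighting.

Look at the slices before extracting numbers. Solid sulfate discs next to a dye ring point to adsorption, whereas rings in all three suggest detector bandwidth or reconstruction.

Next, outline each tube including its wall, and take the background-subtracted mean. At every wavelength, multiply by copper's absorbance and divide by copper's signal. Copper now agrees automatically, so nickel is your real test. If nickel matches the benchtop and the dye still disagrees, pursue the container.

Don't subtract 20 nm from future dye curves either. That figure is approximate and isn't established across concentrations or plastics.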